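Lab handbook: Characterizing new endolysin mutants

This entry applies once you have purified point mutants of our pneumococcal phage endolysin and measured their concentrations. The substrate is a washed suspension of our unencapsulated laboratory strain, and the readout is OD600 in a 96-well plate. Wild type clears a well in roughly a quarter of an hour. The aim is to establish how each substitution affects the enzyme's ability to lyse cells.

1. **Book the reader for at least three hours.** This matters most. A weakened mutant can leave turbidity unchanged for over an hour, then lyse cells quickly and kill about as well as wild type. A run timed to wild type would label it dead.

2. Adjust cells to about OD 0.6 and use one concentration for all proteins, since dilution alone lengthens the delay.

3. Include enzyme-free cells in every buffer, because untreated suspensions also lose turbidity.

4. For cysteine-dependent enzymes, add parallel wells containing 10 mM dithiothreitol (DTT). It can affect the delay even with pre-reduced protein, so rescue does not establish oxidation.

5. Read each minute and shake briefly every five minutes to limit settling. Read faster initially if wild type falls within a few points. Extend the run for unfinished curves, whose fits are unreliable.

6. Correct for control decay, then fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. A1 is the starting plateau, A2 the final plateau, t0 the midpoint, and τ the width. Examine raw traces too, as correction can create differences in final OD.

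7. **List lag and maximal rate separately, beside wild type.** Lag is t0 − 2τ, and maximal rate is (A1 − A2)/(4τ). An early slope confuses starting late with lysing slowly.

8. For an immediate drop, enter the lag as unresolved and take the steepest slope directly. For a flat trace, record no lysis at that dose within that time, since later activity remains possible.

9. Count viable cells against time-matched controls at about one and three hours. The first count exposes a delay, and the second shows whether killing catches up.

10. Shorten future runs only after watching the slowest mutant finish. Some endolysins have little lag, and the three-hour figure rests on limited experience with one enzyme.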